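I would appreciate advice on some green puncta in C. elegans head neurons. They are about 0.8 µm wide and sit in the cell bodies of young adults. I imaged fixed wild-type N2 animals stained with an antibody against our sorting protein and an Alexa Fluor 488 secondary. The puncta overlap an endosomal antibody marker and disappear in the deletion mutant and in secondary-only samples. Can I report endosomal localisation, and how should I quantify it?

Yes, you can. Puncta like these need extra care when animals express mNeonGreen, which can form foci by itself even at single copy. That situation calls for a tag-only control and a monomeric EYFP fusion. Your wild-type animals express no fluorescent tag, so neither is needed, and your controls support antibody specificity. Collect unsaturated stacks with fixed settings, check bleed-through with singly stained samples, and apply one threshold rule throughout. Calculate the fraction of puncta overlapping the marker in each animal, compare it with chance overlap, and report the localisation with animals as replicates.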